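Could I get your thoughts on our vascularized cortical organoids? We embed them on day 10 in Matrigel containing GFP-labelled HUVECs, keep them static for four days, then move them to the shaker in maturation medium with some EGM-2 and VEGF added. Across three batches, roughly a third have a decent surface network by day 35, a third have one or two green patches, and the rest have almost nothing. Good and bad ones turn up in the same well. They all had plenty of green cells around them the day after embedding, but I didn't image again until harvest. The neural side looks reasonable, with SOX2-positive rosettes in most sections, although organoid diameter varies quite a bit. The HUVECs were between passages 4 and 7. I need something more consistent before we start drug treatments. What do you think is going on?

My best bet is uneven HUVEC delivery. Variation within wells points to individual droplets. Cells reach the organoid as the gel degrades, so droplets that break early lose them.

- Check your final gel percentage, counting carryover medium. Try 80%, since Geltrex droplets break easily around 60%, though Matrigel may differ.
- If droplets hold, improve contact. Rest each size-matched organoid overnight with about 20,000 HUVECs in a low-attachment U-bottom well, then embed it centrally in equal gel volumes.
- If attached cells fade, suspect weak support. Try 1:1 EGM-2 and maturation medium with 50 ng/mL fresh VEGF every two days, rechecking rosettes. Use passages 3 to 5.
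- If losses follow shaking, stay static for seven days and start slower.

Compare old and new seeding with ten individually housed organoids each, imaging before shaking, two days afterwards, then weekly to see when droplets break or cells disappear. If results stay patchy, mix HUVECs in at aggregation. Before dosing, select by GFP coverage and randomize.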